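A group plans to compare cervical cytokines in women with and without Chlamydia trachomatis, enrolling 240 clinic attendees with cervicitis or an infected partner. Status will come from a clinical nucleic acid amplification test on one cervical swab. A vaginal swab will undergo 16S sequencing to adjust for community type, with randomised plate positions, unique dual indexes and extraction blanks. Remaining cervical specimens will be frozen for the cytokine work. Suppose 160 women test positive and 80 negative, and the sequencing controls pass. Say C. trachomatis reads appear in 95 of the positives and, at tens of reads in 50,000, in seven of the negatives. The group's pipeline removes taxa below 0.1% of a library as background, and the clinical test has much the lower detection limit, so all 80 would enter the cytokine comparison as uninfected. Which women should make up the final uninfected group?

Tens of reads in 50,000 could plausibly be strays in a study where two thirds of participants are infected. However, unique dual indexes make misassignment between libraries rare, and clean blanks argue against contaminated reagents or widespread transfer between wells. Occasional transfer remains possible, since randomisation places negatives beside positives. The 0.1% filter cannot settle the matter, because a real intracellular cervical pathogen may contribute very little DNA to a swab dominated by vaginal bacteria.

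The stronger argument for keeping all 80 is that a much more sensitive test found nothing. Yet a detection limit applies only to material that reaches the tube, and the two tests received different swabs. A single cervical swab can collect too few infected cells. A vaginal swab gathers material shed from the cervix over time, along with organisms from the urethra or rectum, or DNA from a partner's semen. It can therefore contain chlamydia when the cervical swab does not. All these women have cervicitis or an infected partner, so missed infection is credible. Seven misses among 167 infections would still mean a clinical sensitivity of 96%.

If the seven are infected, they make up nearly 9% of the comparison group. There may also be others, since sequencing detected only 95 of 160 known positives, or 59%. At that rate, seven detections would imply about twelve infections. Their inclusion would tend to shrink the cytokine differences and increase the variance among controls. Simply dropping the seven would leave any others in place.

The reads do not prove cervical infection, and how many are real remains uncertain, but the material for a better classification will already be extracted. The group should run a sensitive, chlamydia-specific amplification assay on the vaginal DNA of all 80 before examining cytokines. Women who test positive should be reported separately as discordant. The final uninfected group should comprise those negative on both the cervical test and this vaginal assay, including any of the seven whose reads it fails to confirm.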